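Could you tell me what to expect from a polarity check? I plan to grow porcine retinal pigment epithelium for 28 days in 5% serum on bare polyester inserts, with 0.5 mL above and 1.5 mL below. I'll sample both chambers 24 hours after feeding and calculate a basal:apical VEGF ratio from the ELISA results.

Your score relies on a secreted product reaching the sampled fluid. Such scores can mislead if an added layer intercepts the product, or if sampling ends before a difference develops. Those are the suggested reasons why polarized cells on coated inserts can give flat or reversed VEGF ratios at four hours, and why coatings are better ranked by membrane marker localization.

Your membranes are bare, though, and you're collecting for a full day. These are conditions under which the normal pattern usually shows, so go ahead and expect more VEGF basally. Multiply each concentration by its chamber volume before dividing. With your volumes, equal concentrations already mean a basal:apical ratio of three.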